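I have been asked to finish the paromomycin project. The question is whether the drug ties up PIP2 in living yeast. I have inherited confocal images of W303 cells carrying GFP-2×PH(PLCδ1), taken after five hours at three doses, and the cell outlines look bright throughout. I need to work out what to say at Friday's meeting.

These cells have their full supply of PIP2, so bright outlines settle little. The probe probably shields its lipid, although that idea comes only from neomycin. I will lower PIP2 first, inducing myristoylated p110α in kanMX-free cells until labeling is intermediate. Then I will ask whether paromomycin cuts the percentage of labeled cells further than it does with kinase-dead enzyme. For growth, I will use the milder, soluble p110α and look for greater drug sensitivity than in kinase-dead cells on the same galactose plates. On Friday, I will call the question open.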